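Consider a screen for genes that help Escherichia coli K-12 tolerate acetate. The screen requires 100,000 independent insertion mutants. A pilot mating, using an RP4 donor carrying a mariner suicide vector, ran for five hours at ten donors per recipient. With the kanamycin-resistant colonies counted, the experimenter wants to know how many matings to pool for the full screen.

Before scaling up, place the RP4 entry-exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site active in the recipient. Ordinary suicide vectors lack it, so surplus donors mate repeatedly with the same cells and can kill them. Multiplying the pilot would repeat any such loss, whereas TrbK made from the incoming DNA protects new mutants. Repeat the pilot with both vectors at equal recipient input, comparing survival against a donor-free control. Then estimate the number of matings from unique insertions recovered per mating. Because trbK persists, check whether it affects growth in acetate.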